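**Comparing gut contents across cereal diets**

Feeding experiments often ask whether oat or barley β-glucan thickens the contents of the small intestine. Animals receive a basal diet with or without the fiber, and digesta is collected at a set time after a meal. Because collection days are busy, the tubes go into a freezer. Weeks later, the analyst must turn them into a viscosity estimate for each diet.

Simply thawing, spinning and measuring such material invites a false negative. Virtually the whole difference between diets can disappear after freezing, probably because β-glucan forms aggregates that thawing leaves undissolved. Heat can bring out a severalfold or far larger difference between samples that had appeared identical.

Each sample therefore needs two measurements. After centrifugation at 12,000 × g for 10 minutes, the supernatant is divided. One part is left unheated, while the other is kept at 80°C for 10 minutes in a closed tube, mixed and cooled. Both are read at a common temperature and shear rate, and both are reported.

Controls must be heated as well, since their own viscosity roughly doubles. For a given basal diet, the calculation is:

Diet effect = heated treatment viscosity − heated control viscosity.

This quantity describes the thickening that can be recovered after storage. Its relation to conditions in the living gut is unestablished, although analysts can examine it by measuring a few samples before freezing. Physiological values are best obtained from fresh, unheated digesta.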